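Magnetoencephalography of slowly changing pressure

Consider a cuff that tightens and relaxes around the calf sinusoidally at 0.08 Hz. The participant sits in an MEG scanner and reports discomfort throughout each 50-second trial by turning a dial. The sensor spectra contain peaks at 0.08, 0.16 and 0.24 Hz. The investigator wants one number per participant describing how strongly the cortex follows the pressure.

Measure the fundamental, 0.08 Hz, by itself. Tracking a slow stimulus can generate harmonics while barely changing the fundamental, so the customary sum may count dial turning as sensation. Admit a harmonic only if it survives identical stimulation without rating, and estimate it from those trials.

After removing recurring transients, Fourier transform each trial and average the log power, L. The score is L(0.08) − [L(0.06) + L(0.10)]/2. Evidence that rating spares the fundamental is limited and comes from EEG, so compare that frequency with and without the dial too.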